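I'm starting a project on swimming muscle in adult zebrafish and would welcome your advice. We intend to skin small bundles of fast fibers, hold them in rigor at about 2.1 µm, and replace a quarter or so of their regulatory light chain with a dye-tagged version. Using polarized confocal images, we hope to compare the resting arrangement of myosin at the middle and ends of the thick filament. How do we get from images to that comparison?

Build the comparison on orientation, because a bright region may simply hold more dye. In glycerinated rabbit psoas partly exchanged in rigor near 2.6 µm, the light chain is brightest close to the filament's center. Laboratories don't all agree, and your species and length differ, so take that as a reason to check your fish.

Acquire four images, pairing axial and transverse excitation with axial and transverse detection. From them, derive P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between dye and filament. P2 describes only the tagged molecules, but it doesn't depend on overall brightness.

Note the sarcomere length during exchange, and measure your point spread function (PSF) with subresolution beads. Compare total intensity with simulated, evenly labeled filaments blurred by that PSF, since blur alone dims the tips. Keep the density ρ constant if they match. Otherwise, fit it for each zone and verify that the orientations survive either choice.

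For zonal values, you can use observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution, with nonspecific binding initially assumed to be 10%. Compare the middle and ends using those fitted values.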